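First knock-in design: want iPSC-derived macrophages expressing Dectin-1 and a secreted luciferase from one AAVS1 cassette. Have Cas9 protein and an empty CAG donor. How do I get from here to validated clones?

I would build CAG, Dectin-1, IRES, secreted luciferase and a polyadenylation signal. Dectin-1 is a type II membrane protein, so an IRES avoids leaving a 2A tail on its ligand-binding end. If you prefer 2A, keep Dectin-1 first and accept the tail, since a type II protein placed after a secreted one may barely reach the surface even when secretion looks normal. Use human CLEC7A isoform A or B, with Gaussia or secreted NanoLuc. Check that your donor has AAVS1 arms and splice-acceptor puromycin selection, and lacks an intact guide target. Sequence it, then test surface staining and secretion in 293T cells.

Nucleofect about a million healthy iPSCs with roughly 60 pmol Cas9, 120 pmol synthetic AAVS1 T2 guide and 2 to 4 µg endotoxin-free donor. Recover with ROCK inhibitor, then start puromycin after 72 hours, usually at 0.25 to 0.5 µg/mL, guided by a kill curve. Reseed survivors as single cells and pick 24 to 48 clones.

Screen both junctions using primers outside the arms, sequence the remaining allele, and use ddPCR for copy number and backbone integration. Check karyotype, pluripotency, mycoplasma and top off-target sites, then bank three clones.

Differentiate these alongside parental cells, because even AAVS1 transgenes can silence. Measure luciferase, surface Dectin-1 and responses to depleted zymosan, remembering that macrophages also express endogenous Dectin-1. Allow three to four months overall.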